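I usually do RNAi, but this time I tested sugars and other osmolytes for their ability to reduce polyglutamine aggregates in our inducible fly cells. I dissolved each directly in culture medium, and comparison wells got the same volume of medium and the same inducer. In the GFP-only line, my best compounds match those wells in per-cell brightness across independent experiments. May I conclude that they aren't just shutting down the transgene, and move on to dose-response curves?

Yes, go ahead. Matching a control misleads when the control treatment itself reduces expression. In your RNAi work, that could happen if a supposedly irrelevant dsRNA silenced a host gene, which is why you would check it against untreated cells and another dsRNA. Your comparison wells here received plain medium and inducer, so they already are the untreated baseline. There is no control reagent to validate and nothing to correct.

Divide each compound's per-cell GFP by the medium value on its plate, and report the mean with a confidence interval across experiments. Use an inducer dilution series to see how far expression must fall before aggregates decline, and set your allowed drop below that. Advance compounds whose intervals stay within the allowance.

For the curves, run the aggregation and GFP lines side by side at every concentration, and count cells too. A concentrated osmolyte may impair growth or expression even when a lower dose does not. Concentrate your follow-up on the range where aggregates decrease while brightness and cell number hold steady.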